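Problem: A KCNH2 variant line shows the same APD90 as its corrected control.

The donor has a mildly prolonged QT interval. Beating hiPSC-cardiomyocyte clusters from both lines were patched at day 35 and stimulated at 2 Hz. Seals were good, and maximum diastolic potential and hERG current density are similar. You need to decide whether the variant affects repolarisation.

Possible causes: Stimulation can conceal a difference, probably by triggering beats before the lines' voltages diverge late in diastole. Maximum diastolic potential occurs too early to show this. At 2 Hz, long-APD clusters may also have been discarded for failing to capture.

Remedy: Record 1–2 minutes of free beating first, without holding current. Then pace at 1 Hz, or the slowest rate controlling both lines, until APD stabilises. Try lower rates where possible, and tabulate capture by line and rate. From at least ten consecutive stable beats per mode, obtain APD90, APD20, cycle length, maximum upstroke velocity and the voltage immediately preceding the upstroke or stimulus. Prespecify both APD90 comparisons and correct for two tests.

Interpretation: Longer spontaneous APDs, slower upstrokes and a raised take-off voltage that pacing abolishes point towards diastole. If the variant beats more slowly, compare at overlapping cycle lengths first. Test hERG deactivation too, since equal density leaves kinetics open.

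Caution: The mechanism is inferred from few lines, and your variant may truly have no effect.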